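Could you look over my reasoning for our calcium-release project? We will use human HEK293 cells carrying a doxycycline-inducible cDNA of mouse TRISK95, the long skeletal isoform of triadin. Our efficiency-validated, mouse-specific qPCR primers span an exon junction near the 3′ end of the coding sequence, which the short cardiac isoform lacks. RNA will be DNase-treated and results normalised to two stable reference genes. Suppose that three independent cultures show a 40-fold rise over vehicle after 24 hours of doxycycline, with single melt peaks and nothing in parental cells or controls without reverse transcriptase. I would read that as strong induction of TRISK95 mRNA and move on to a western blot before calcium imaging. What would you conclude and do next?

The claim under examination is limited to strong induction of TRISK95 mRNA, so the issue is whether anything else could produce this signal.

Contaminating DNA deserves attention because a cDNA construct already contains the exon junction. Junction-spanning primers therefore give no protection against amplifying the transgene itself. However, the RNA is DNase-treated and the controls without reverse transcriptase are blank, which disposes of that explanation.

Endogenous human triadin or an unrelated product is similarly unconvincing. The primers are mouse-specific, parental cells give nothing, and the melt peaks are single. The short cardiac isoform lacks the target junction and is not what the construct encodes. A normalisation artefact would require both stable reference genes to shift enormously across three independent cultures.

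Fold change does depend on its denominator. Inducible promoters commonly leak a little, and a very low vehicle signal would make the exact figure of 40 imprecise. That would not undo the finding of a large rise, and no claim about absolute abundance is being made.

The remaining possibility is that the amplicon is present in a transcript that does not yield the intended protein. A short PCR product cannot establish that the whole message is intact, and expressed cDNAs occasionally undergo cryptic splicing. Its position near the 3′ end shows that transcription reaches the distal coding region, although it cannot exclude internal deletions or additional shorter products. This would matter if the work went straight from qPCR to calcium imaging. Instead, the next step is a western blot, which tests whether protein of the expected size accumulates and whether appreciable amounts are present without doxycycline. Further RNA work would answer those questions less directly.

No alternative therefore survives that would alter the interpretation or the order of experiments. The supposed results would support, with high confidence, strong doxycycline induction of TRISK95 transgene mRNA. The work should proceed to the western blot as planned, followed by calcium imaging once the protein is confirmed.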